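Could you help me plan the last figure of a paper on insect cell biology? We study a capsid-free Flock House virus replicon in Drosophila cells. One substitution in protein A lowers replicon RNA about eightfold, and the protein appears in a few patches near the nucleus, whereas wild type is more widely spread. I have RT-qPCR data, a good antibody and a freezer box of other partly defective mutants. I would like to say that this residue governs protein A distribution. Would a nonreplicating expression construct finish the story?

Your freezer box is the better starting point. Any replicon making eightfold less RNA might give those patches, and a nonreplicating construct cannot tell you whether that is so.

1. Pick two similarly weakened mutants affecting a function separate from your residue's, avoiding the membrane-targeting region.
2. At the imaging time, confirm that their RNA, normalized to input and then to wild type, matches your mutant's. Protein A should be similarly reduced too.
3. Stain all three beside wild-type and polymerase-dead replicons at similar cell density. Include double-stranded RNA to see whether it moves too.
4. In random positive cells, record patch number and, separately, each patch's shortest distance to the nuclear edge. Compare per-cell summaries across independent transfections.

Normally distributed controls would show that your redistribution goes beyond low replication, although not that it causes the defect. Patchy controls would leave your claim unsupported. The expression construct can then supplement that result.

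This reasoning comes from hepatitis C work, where labs have had mixed results, so pilot it in your fly cells.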